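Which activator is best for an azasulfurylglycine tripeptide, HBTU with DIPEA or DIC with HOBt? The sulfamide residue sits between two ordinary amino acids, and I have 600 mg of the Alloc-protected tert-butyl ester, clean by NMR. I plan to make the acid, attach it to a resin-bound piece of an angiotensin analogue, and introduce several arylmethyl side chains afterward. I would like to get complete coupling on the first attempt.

Neither is dependable until you protect the hydrazide nitrogen bonded to sulfur. With hydrogen there, the activated tripeptide can fragment, so that the resin picks up the N-terminal amino acid and loses the other two. This can account for most of your product. Base-free DIC can also waste the acid as a sulfahydantoin.

Keep your material as the ester for now. React it with Fmoc-OSu (1.2 equivalents) in aqueous dioxane containing sodium carbonate (1.4 equivalents), on ice for an hour and then at ambient temperature for 18 hours. Run a column, and remove the tert-butyl group in 50% TFA/dichloromethane over 1.5 hours. An 18-hour coupling in DMF with acid, DIC and HOBt, each at 1.25 equivalents, should then deliver the entire fragment.

Acetylate leftover amines before stripping Fmoc with 20% piperidine/DMF (twice, 30 minutes each). Alloc stays put, and the freed nitrogen is ready for your bromides.

The precedent covers only one peptide series, so confirm your product by test cleavage and LC-MS. A Kaiser test looks identical for truncated and complete chains.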